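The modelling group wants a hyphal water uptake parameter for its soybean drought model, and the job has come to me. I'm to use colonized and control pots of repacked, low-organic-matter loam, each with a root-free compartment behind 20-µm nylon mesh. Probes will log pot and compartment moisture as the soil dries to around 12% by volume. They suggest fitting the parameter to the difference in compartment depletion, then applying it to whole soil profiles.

I should calibrate this loam with and without mesh before fitting anything. Mesh resists flow in drying loam however well the soil is initially seated against its two faces. The model already moves water through continuous soil, so if hyphae merely restore that movement in my pots, the suggested parameter would count it twice.

First I'll pack replicate fungus-free cores, some divided by mesh at mid-height and some undivided, with tensiometers 1.25 cm above and below that position. I'll match their evaporation rates and dry them through the range the pots will cover. An increased potential difference in the divided cores will show a barrier. I expect to lose the tensiometers at roughly −80 to −150 kPa, so the modellers must know that drier values are extrapolated.

Then I'll run the lower readings through the retention curve to predict compartment water content, with and without mesh, at each treatment's own pot moisture. Both treatments get compared with both predictions. Controls falling on the mesh prediction will tell me the calibration works. If colonized compartments fall on the undivided prediction, I can't conclude that hyphae restored flow, or that their true benefit is zero. Bigger mycorrhizal plants also take more water, and my baselines come from different equipment.

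The model needs soil properties as well, and the mesh could be masking a benefit from fungal changes to structure. I'll strip it from intact colonized and control cores, resaturate them, and measure retention and conductivity by evaporation. I'll book 12–15 days, remembering that hyphae might decay and their effect fade. I need comparisons at equal potential as well as equal water content. Colonized loam can conduct up to about three times better at the same low water content and no better at the same potential, though that gain is probably a legacy of having dried further.

If I find no mesh effect, I'll fit the uncorrected data within the calibrated range. If I find one, I'll hand over estimates against both baselines and mark the raw treatment difference as valid only for these pots.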